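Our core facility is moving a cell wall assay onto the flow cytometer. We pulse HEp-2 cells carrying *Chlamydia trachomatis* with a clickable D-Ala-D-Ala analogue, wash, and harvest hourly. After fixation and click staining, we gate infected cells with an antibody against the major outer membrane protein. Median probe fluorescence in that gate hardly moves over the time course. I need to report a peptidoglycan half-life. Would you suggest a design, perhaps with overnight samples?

Block new incorporation from the moment the chase starts. Washed cells can retain free or precursor-bound probe, which the bacteria keep building into their walls. The cytometer sums wall label across each host cell, so rapid loss balanced by relabeling looks like no change. Overnight samples could end up telling you mostly how long that supply lasts.

1. Validate the block by giving 125 µM MP265, a reversible MreB inhibitor, together with the probe. Infected cells should read close to infected, click-stained controls that never saw probe. Do not use a β-lactam, which allows incorporation, or D-cycloserine, which boosts it.
2. Pulse and wash fresh cultures, then set up three arms containing MP265, vehicle, or excess unlabeled D-Ala-D-Ala. Relabeling can continue despite the competitor, so a flat line there proves little.
3. Take samples at 0, 5, 15, 30, 45 and 60 minutes, followed by hourly harvests. Keep the drug in the blocked arm's detachment solutions, and record the actual time of fixation.
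4. Wash the inhibitor out of additional cultures after one hour, and give them 30 or 60 minutes without probe. If the population brightens again, the bacteria are active and have a reservoir. A larger rebound with D-cycloserine supports this, although neither result separates storage from recycling.
5. Gate single infected cells, use pulse area, and subtract the no-probe background. This whole-cell total is not diluted by bacterial division.
6. Fit the blocked medians to L(t) = A·exp(−kt) + C, with amplitude A, loss constant k and residual signal C. Calculate the half-life as ln(2)/k.
7. Use your antibody channel, cell counts and a bacterial viability assay to rule out lysis or selective loss. Repeat with 75 µM A22, watching for its greater toxicity.

State that the value was measured under synthesis arrest, which may itself change degradation. If blocked and vehicle arms match, your simpler protocol is sufficient.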